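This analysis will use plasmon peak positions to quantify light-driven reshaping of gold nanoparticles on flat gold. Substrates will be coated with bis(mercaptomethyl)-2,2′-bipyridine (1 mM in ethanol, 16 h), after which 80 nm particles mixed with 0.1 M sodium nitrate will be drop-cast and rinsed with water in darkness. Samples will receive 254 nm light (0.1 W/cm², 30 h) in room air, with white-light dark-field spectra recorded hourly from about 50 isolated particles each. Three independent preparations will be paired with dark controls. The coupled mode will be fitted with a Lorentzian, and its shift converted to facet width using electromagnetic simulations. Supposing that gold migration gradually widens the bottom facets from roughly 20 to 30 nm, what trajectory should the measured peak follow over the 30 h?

The peak is unlikely to follow a trajectory that can be converted to facet width. With an intact spacer, widening from 20 to 30 nm would give a gradual redshift, roughly tens of nanometres. Under this exposure, expect early shifts dominated by monolayer damage, followed by drift, broadening or abrupt jumps that differ between particles.

The conversion assumes constant gap thickness and refractive index. However, bipyridine absorbs at 254 nm, and this light in air oxidises gold-bound thiolates to weakly bound sulfonates. The dose is 360 J/cm² by the first hourly reading and about 11 kJ/cm² overall. As a rough estimate, each exposed molecule absorbs thousands of photons per hour. The particles will partly shade their gaps, but even 1% of that exposure could cause extensive damage over 30 h.

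In a gap about 1 nm thick, losing a few ångströms can redshift the mode as much as the proposed facet growth. A lower refractive index would shift it to the blue, and metallic contact could cause a large blueshift or replace the mode altogether. Dark controls cannot separate these effects from migration, because all depend on illumination.

Shifts at 254 nm will therefore be reported only as changes in the junction. To measure reshaping, the exposure should move to visible light, preferably under nitrogen, with gap Raman spectra confirming that the monolayer survives and electron microscopy checking facet widths on a subset.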